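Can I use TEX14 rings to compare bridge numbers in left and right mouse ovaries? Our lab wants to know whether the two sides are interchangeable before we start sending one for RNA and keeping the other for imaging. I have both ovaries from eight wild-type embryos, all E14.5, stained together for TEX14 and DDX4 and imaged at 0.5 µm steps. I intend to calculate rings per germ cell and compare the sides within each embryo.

Yes, that plan is sound. TEX14 counts mislead when groups differ in how many of their bridges have acquired the protein. That happens when E12.5 ovaries, with only about half their bridges labeled, are compared with older ones, and it could happen in a mutant with delayed maturation. Those comparisons need RacGAP for counting.

Your ovaries are all wild type at E14.5, when TEX14 marks roughly nine bridges in ten, and each pair shares an embryo. There is no age gap to distort the comparison, so you do not need to restain.

Code the files so that you cannot tell the sides apart. Count each TEX14 ring or side-view bar that joins two DDX4-positive cells, and divide by the germ cells in the same volume. Sample matching regions on both sides. Then calculate the left-minus-right difference for each embryo, and see whether the confidence interval for the mean is within a range you can accept. Describe the measurement as TEX14-positive bridges per germ cell.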